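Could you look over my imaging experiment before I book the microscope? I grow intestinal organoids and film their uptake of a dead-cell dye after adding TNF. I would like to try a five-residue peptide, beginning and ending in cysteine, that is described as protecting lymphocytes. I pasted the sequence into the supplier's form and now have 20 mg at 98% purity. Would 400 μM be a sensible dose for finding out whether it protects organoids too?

Check the peptide's ends first, and reorder it N-acetylated and C-amidated if the certificate shows H- and -OH. Suppliers default to free ends, while papers often omit caps from printed sequences, so read the published methods too. With terminal cysteines, a capped peptide can protect where its uncapped counterpart severely damages cells. At 400 μM uncapped, expect injury rather than rescue, regardless of purity. The evidence is limited, so film organoids with peptide alone at about 10–600 μM, and test protection only at doses retaining roughly 90% of untreated viability or more.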